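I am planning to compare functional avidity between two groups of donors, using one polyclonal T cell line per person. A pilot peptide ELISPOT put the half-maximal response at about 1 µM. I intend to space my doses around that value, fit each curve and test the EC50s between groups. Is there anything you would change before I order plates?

Spread your doses down to about 10 pM. The bulk of the responding cells determines EC50, so a few high-avidity clones may show up only as a tail at low doses. Make your main outcome each line's lowest concentration with raw counts at least twice background, and compare groups by Mann–Whitney test. Since bigger responses also lower that value, confirm that backgrounds are alike and that the tail persists when curves are normalized to their peaks. This approach rests on little evidence, so check that any tail reproduces.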